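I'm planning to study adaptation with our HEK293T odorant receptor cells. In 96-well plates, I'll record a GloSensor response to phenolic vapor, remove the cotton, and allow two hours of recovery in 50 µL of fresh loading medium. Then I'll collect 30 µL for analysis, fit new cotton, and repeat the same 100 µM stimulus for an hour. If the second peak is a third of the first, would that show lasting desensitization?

Between your two measurements comes a sampling step that alters the cells' surroundings. Any before-and-after comparison assumes that the reporting system is equally fit on both occasions. Taking liquid away may seem harmless, or even helpful for delivery, but cells and their enzymes rely on what that liquid provides.

Your collection leaves 20 µL for the second challenge. Even without earlier stimulation, that volume produces roughly a third of the peak seen at 50 µL, probably owing to drying, osmotic stress or substrate removal. You could end up describing adaptation in receptors that had recovered fully.

A shallower layer gives a weaker vapor response, for all that the odorant has less distance to travel, so make both recordings at 50 µL. Take your analytical samples from separate wells. Also include wells that undergo the same medium change and waiting time, but meet odorant only at the second challenge. After subtracting unstimulated controls, look for desensitization by comparing those wells with the twice-stimulated ones, with 50 µL in each.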